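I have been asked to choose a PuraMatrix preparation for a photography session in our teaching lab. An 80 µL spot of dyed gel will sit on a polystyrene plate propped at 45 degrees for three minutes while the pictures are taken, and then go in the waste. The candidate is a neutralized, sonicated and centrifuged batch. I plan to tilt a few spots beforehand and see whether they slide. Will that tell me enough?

I should run the tilt test and accept the batch if the spots hold. That test would mislead me if I were choosing a carrier to keep cells on a beating rat heart. Neutralized, sonicated and centrifuged PuraMatrix clings to a tilted plate yet almost disappears from the heart within an hour. For that job I would use acidic gel, which stays in place.

These spots, however, only have to spend three minutes on sloping polystyrene. The test measures the very behavior I need, so I am making no leap from plastic to living tissue.

I will use the same plates, dye and 80 µL volume as in the session, and give each spot the same time to settle. After marking the lower edges, I will prop the plate at 45 degrees, time three minutes and look for movement past the marks. A few separate spots will show whether the behavior is consistent. If they stay at their marks, I will use this batch for the photographs with no further testing.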